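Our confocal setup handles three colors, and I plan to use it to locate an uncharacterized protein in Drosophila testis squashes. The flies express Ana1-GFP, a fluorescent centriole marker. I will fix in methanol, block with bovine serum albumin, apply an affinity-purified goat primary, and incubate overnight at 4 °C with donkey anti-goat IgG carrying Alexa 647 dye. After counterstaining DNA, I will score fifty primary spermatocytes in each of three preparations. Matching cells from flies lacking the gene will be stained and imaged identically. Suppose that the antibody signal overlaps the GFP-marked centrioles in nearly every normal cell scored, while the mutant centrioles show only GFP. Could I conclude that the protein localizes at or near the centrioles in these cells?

An overlap could arise optically if Ana1-GFP leaked into the antibody channel. However, GFP emits near 510 nm and Alexa 647 near 670 nm, and the red laser barely excites GFP or ordinary blue DNA stains. The mutant centrioles also contain GFP and show no far-red signal under identical settings, so bleed-through cannot explain what we would be seeing.

The antibodies could instead be binding the wrong thing. Anti-goat secondaries can recognize bovine IgG contaminating albumin, an overnight incubation can raise background, and some primaries stick to centrosomes regardless of their intended target. Each of these would operate whether or not our gene was present, so each should stain the mutant too. We could imagine the deletion removing a different, cross-reacting protein from centrioles, but that requires an affinity-purified antibody to recognize an unrelated protein that also happens to depend on our gene. With the mutant centrioles still present and recruiting Ana1, nothing points to that coincidence.

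Could the preparation create the pattern, or could it be chance? Methanol precipitates proteins and can extract soluble pools, so we might miss protein elsewhere in the cell, but that would not readily manufacture a centriolar pool. Squashing brings structures closer together, yet centrioles occupy a tiny fraction of a large spermatocyte. Unrelated spots would seldom land on them, let alone in nearly all of 150 cells across three preparations.

That leaves resolution. A confocal separates objects roughly 250 nm apart laterally, comparable to the width of a centriole, so we could not confidently distinguish its wall from the material immediately around it or infer binding to Ana1. The wording “at or near” already allows for that.

Yes, we could conclude with high confidence that the protein localizes at or near the centrioles in these primary spermatocytes. The reproducible overlap establishes where the signal is, and its absence from the mutant ties that signal to our protein.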